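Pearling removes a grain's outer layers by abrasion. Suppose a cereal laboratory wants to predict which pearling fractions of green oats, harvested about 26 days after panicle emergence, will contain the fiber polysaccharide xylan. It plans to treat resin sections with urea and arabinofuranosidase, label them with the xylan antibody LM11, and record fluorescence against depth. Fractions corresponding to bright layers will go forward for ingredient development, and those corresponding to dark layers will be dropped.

The choice of fractions is only as sound as the map behind it. In resin sections of oat at this age, arabinofuranosidase, which removes arabinose side groups, leaves a nearly dark zone three to four cells deep under the aleurone, the outermost endosperm layer. The same zone labels strongly after NaOH. The proposed rule would therefore discard tissue that contains xylan.

Build the depth profile from alkali-treated sections. After 30 minutes in 2 M urea and a thorough wash, apply 0.05 M NaOH at room temperature for 90 minutes. Wash until neutral before blocking and labeling, and image beside enzyme-only and buffer-only neighbors at fixed settings. An additional alkali-treated, washed section should receive xylanase at 1 mg/mL for one hour before blocking. Loss of its fluorescence confirms xylan, whereas surviving signal must be explained before the profile is used.

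The profile gives location only, since it is unsettled whether alkali uncovers all the xylan or washes some away. Retain every fraction with confirmed labeling, and rank those fractions by chemical analysis.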